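Dear colleague,

Anyone culturing rat insulin-producing cells would assume that a few extra days of settling do no harm. Yet within a week without serum, the purified cells can lose their ability to divide in response to glucocorticoids. They stay alive, and the reason is unknown.

A diatom researcher might likewise regard growth plates as a mere source of cells. But adding a little rich broth improves later DNA transfer from bacteria, even at equal diatom numbers, possibly by changing their physiology. In both fields, preparation helps to determine the result.

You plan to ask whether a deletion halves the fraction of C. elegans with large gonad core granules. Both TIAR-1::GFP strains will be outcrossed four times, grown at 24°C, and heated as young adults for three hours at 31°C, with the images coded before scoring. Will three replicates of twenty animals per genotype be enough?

That depends on the control response, which your preparation also helps to set. Your incubator is the counterpart of the waiting period and the growth plate, though the biology may be quite different. Under your plan, expect only one or two positive controls per replicate. A halving would be lost in chance variation, and you might dismiss a gene that matters.

Rearing at 24°C nearly abolishes large core granules, even while oocyte granules and hsp-16.2 induction reassure you. Before adding replicates, move both strains to 20°C from hatching, with endogenously tagged TIAR-1 if silencing is a problem. Log the incubator temperature, and heat 18–20 hours after mid-L4. Your numbers are a reasonable start once 20°C rearing gives you about seventeen or more positive controls in twenty.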